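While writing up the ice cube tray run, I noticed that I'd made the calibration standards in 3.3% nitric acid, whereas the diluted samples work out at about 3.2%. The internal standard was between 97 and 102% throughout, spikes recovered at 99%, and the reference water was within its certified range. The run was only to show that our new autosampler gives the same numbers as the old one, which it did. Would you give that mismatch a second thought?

No. The difference between 3.3% and 3.2% nitric acid is too small to matter, and your internal standard, spikes and reference water all confirm that it didn't. Record both concentrations as prepared and finish the write-up with your conclusion that the two autosamplers agree.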